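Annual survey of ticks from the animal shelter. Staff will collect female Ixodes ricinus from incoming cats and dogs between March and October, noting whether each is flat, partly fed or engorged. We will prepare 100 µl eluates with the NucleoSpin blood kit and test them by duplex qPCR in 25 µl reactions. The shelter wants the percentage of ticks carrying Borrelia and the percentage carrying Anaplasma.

1. Screen in duplicate with 10 µl of template and keep the positives. About half of positive ticks yield under 100 copies per eluate, so small volumes miss infections.
2. Hold the negatives. At 10 µl these extracts can block a target entirely, which lowers apparent prevalence. Other labs' results are mixed, so check our own material.
3. Select about 20 negatives across both hosts and all feeding stages. Flat ticks are affected too, and a few good extracts cannot vouch for the others.
4. Add both targets to the master mix, near the loads we need to detect but at a level that amplifies reliably alone. Run each extract at 10 µl and 2 µl, with a spike-only control for comparison.
5. Score failures and late Cq values separately for each target, since one can fail alone.
6. If nothing is inhibited, stay at 10 µl and keep spot-checking. If 2 µl is still inhibited, try diluting further or re-purifying, and spike again.
7. If 2 µl clears the problem, rerun every extract negative for either target at 2 µl without spike. Add the new positives, then calculate both percentages.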